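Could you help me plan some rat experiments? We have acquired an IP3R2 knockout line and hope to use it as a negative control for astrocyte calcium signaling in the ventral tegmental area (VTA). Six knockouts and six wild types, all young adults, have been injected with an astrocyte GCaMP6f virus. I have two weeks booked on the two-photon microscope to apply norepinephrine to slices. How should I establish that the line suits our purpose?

First establish that wild-type VTA somata respond in your hands, using 10 μM norepinephrine in TTX. In mice, this can recruit nearly every soma, but results conflict between labs for unknown reasons, and even higher doses may do nothing obvious. If your wild types stay flat, test hippocampal astrocytes as a positive control. Until wild-type VTA responds, a quiet knockout tells you nothing.

Next, measure what the deletion leaves behind. Choose expressing, SR101-positive somata at 820 nm, where brightness is independent of calcium, and record at 920 nm. Compute (F − F0)/F0 against a fixed pre-drug baseline, because a moving one can subtract away a plateau. Compare maximum amplitude, area under the curve and shape over the response's first minute.

Mouse knockout somata can mostly still respond, with a sustained rise roughly a third as high as wild-type oscillations, so a responder tally could miss the difference. That pattern has limited support and needs checking in rats. If a plateau remains, your line offers reduced signaling and cannot serve as a silent control.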